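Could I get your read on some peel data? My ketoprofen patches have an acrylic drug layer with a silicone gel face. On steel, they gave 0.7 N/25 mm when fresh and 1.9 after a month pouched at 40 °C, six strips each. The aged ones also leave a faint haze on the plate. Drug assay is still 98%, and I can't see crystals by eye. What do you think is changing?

My best bet is that something mobile in the acrylic, such as an enhancer, tackifier or the ketoprofen itself, is migrating into the gel and changing its tack and cohesion. The haze would then be transferred gel or exudate. A nearly threefold rise is well beyond normal scatter, and a whole-patch assay can't show movement between layers.

Next, the gel may have been undercured and kept changing in the pouch, especially if it was coated thinly or over acrylic that still held solvent. Third, if the face is thin or perforated, acrylic may be creeping through and gripping the steel.

Start with the haze. Check it under crossed polarisers for crystals too fine to see by eye, then run ATR-FTIR on it and on fresh and aged faces. Drug or enhancer indicates migration, silicone alone suggests weak gel, and acrylic polymer means breakthrough. HPLC of a plate rinse will confirm ketoprofen.

For migration, reduce the mobile additive or drug loading. For undercure, check the mix ratio, dry the acrylic to under 1% residual solvent and try 150 to 200 µm of gel. Heat-cure it directly on the acrylic, since separately cured gel can detach on removal. For breakthrough, use thicker gel or a crosslinked acrylic. If drift persists, try a single drug-in-silicone layer.

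Next time, age active, placebo and gel-only strips at 25 and 40 °C, peeling weekly after equilibration to room temperature. Recheck flux and removal from skin too, since steel may exaggerate the practical difference.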